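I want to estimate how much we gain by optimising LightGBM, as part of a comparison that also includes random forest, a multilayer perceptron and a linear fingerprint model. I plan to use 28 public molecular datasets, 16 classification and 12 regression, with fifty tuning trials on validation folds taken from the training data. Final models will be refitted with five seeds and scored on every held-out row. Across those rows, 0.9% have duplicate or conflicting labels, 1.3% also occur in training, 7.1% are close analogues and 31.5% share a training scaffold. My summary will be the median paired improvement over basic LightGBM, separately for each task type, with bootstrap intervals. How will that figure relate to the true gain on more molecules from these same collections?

A paired comparison scores tuned and basic LightGBM on the same molecules, so whatever makes a row equally easy or hard for both largely cancels. Because tuning uses only folds from the training data, the luck involved in picking the best of fifty trials does not carry into the held-out score.

Repeated molecules could still favour the tuned model if it memorises better. However, training duplicates and duplicate or conflicting labels together affect at most 2.2% of rows, and basic LightGBM already fits training molecules well. As a rough illustration, even a ten-point accuracy advantage on those rows would move overall accuracy by only about 0.2 points, and a median across datasets resists a few badly affected cases. More fundamentally, further molecules from these collections would also include repeats, close analogues and shared scaffolds at similar rates. That overlap is part of the population you are asking about.

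Your figure should therefore be an approximately unbiased estimate of the typical gain on more molecules from these collections, with no reason to discount it. Average the five seeds within each dataset, take the paired differences, and bootstrap over datasets, using a common metric for classification and a scale-free one, such as percentage reduction in RMSE, for regression. With 16 and 12 datasets the intervals may be fairly wide, but you can report each median as the typical benefit of fifty tuning trials.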